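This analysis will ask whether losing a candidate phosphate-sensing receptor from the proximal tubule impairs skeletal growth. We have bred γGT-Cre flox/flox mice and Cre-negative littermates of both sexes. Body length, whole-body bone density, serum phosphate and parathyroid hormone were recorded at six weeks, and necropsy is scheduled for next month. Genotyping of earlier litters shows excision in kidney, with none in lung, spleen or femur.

First, we will test the spine itself for excision in several mutants, because γGT-Cre can recombine there even when femur is negative. We will also inspect all tails for curling and radiograph all spines for wedging or fusion, since such defects can shorten the body and shift projected density without renal involvement. How often this affects other floxed genes is unknown. Should the spine prove positive, we will flag both whole-body outcomes as potentially confounded and base any renal claim on excision-negative limb bones together with the serum results.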